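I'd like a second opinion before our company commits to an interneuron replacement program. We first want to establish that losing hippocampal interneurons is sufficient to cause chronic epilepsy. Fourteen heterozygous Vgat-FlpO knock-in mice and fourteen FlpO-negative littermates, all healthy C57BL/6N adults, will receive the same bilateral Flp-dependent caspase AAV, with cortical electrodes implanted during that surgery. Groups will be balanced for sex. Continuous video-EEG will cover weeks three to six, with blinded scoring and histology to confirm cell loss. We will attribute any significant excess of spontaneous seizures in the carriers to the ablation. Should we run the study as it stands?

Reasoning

Most people would accept this design, since both groups get the same virus and surgery, and only carriers should lose interneurons. Littermates match the background, sex is balanced, and four weeks of continuous EEG in fourteen mice per group should detect a large effect. Seizures after removing hippocampal inhibition are also biologically reasonable.

But could carriers seize more without the ablation being the whole cause? General viral toxicity and electrode injury are shared, so neither alone explains a difference. What isn't shared is the knock-in. FlpO sits in the gene for the vesicular GABA transporter, and even insertions designed to preserve a gene can alter its expression or its product. Here that would mean weaker inhibition throughout the brain, in exactly the animals you expect to seize.

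Heterozygosity and apparent health make a severe defect unlikely. They don't exclude a lowered seizure threshold or occasional seizures, which routine husbandry easily misses. Hippocampal injections and implanted electrodes could then provoke epilepsy in susceptible carriers while leaving their littermates unaffected. Histology would confirm that cells died without showing that their death caused the seizures, and because recording starts after surgery, you have no baseline to reveal a carrier phenotype.

I still think ablation would be the likelier cause of a large excess. However, the allele is a credible alternative that acts on the very system you are testing, and your comparison cannot separate the two. That matters when the result will justify a replacement program.

I would therefore not run it as it stands. Add a comparable group of heterozygous carriers given a matched Flp-dependent AAV expressing an inert reporter, randomizing carriers between viruses and keeping surgery and recording identical. Make caspase versus reporter within carriers your primary comparison. If the reporter carriers remain seizure free while the ablated ones seize repeatedly, you will have good grounds for attributing the epilepsy to interneuron loss.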